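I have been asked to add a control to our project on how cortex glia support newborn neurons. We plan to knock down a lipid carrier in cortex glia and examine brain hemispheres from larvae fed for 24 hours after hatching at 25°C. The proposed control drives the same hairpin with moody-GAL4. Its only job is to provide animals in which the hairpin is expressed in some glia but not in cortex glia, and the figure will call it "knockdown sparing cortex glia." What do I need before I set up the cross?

I should use moody-GAL4 as proposed and keep the figure label.

The driver does need care when someone treats it as purely subperineurial. In hemispheres of fed, day-old larvae, it marks most subperineurial glia and close to half of neuropil glia. If I wanted to assign a defect to one of those populations, I would first count reporter-positive, Repo-positive nuclei by subtype, and I would name both populations until an experiment separated them.

My control asks only that cortex glia be left out. At this age, on this feeding schedule and in this region, moody-GAL4 labels no glia beyond those two groups, so it meets that requirement. Whether the neuropil cells get a strong dose of hairpin or a negligible one, "knockdown sparing cortex glia" describes the cross correctly. Adding GAL80 to protect neuropil glia would contribute nothing to that claim.

I will set up the cross alongside the cortex knockdown, include the usual driver-only and hairpin-only animals, and dissect them all at 24 hours.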